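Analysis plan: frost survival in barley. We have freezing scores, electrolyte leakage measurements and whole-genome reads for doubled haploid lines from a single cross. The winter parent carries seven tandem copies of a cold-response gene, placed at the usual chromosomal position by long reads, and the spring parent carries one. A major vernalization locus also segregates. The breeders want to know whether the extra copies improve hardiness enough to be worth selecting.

The primary predictor will be each line's measured copy number. An array can gain or lose repeats while its neighboring markers stay the same, so lines scored as winter type may carry few copies, and a marker scan could miss a real benefit.

1. For every scored line, divide mean deduplicated depth over the repeat unit by depth over single-copy flanks, using DNA from the tested plants where possible.

2. Plot these counts by flanking haplotype. Divide the difference between class means by the parental difference of six to obtain f. With a linear effect, a marker test needs roughly 1/f² times as many lines as faithful inheritance would require.

3. Tabulate counts against vernalization genotype and flag sparse combinations.

4. For each assay separately, fit trait = a + b × copies + c × genotype + d × copies × genotype. Report the slope and confidence interval for both vernalization genotypes, since only one may respond.

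5. Refit among lines with winter-type flanks to separate dosage from linked variants.

We do not yet know whether this array is unstable. Step 2 will check that.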